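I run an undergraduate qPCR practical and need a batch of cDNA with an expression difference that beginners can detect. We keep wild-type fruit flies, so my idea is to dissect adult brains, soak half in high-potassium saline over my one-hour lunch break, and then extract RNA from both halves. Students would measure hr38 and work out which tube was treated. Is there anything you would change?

An hour is the usual first choice, because it works for optogenetic and thermogenetic stimulation. With KCl, however, hr38 rises more slowly, reaching just two to three times baseline by then. That is little more than one cycle, which beginners' pipetting could hide. Leave the brains for a full 90 minutes in saline with 85–90 mM KCl and correspondingly less NaCl, then lyse straight away. Hold the untreated half in normal saline equally long. The best time is not firmly established, so test the batch yourself before class.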